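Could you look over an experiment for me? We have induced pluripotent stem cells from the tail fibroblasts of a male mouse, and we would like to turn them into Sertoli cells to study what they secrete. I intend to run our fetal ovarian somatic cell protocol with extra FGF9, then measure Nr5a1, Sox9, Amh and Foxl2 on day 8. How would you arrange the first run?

I would spend those wells on IWR1, a WNT inhibitor. In that protocol, XY mouse embryonic stem cells turn female-like despite their Y chromosome, and extra FGF9 does little or nothing. IWR1 pushes them toward male fate. Its effect on induced pluripotent cells has yet to be established, so your first run should test it.

Keep your usual schedule until day 4 after aggregating the epiblast-like cells. That includes two initial days of 14 μM CHIR99021, which is needed to induce Nr5a1. On day 4, give all wells 20 ng/mL BMP4 and 2 ng/mL FGF9. Add 20 μM IWR1 to half and vehicle to the rest.

On day 8, count Nr5a1-high, Sox9-high cells and measure Amh and Foxl2 within the Nr5a1-positive population. You need those last two measurements because a Pax8-positive lineage also appears in the count.

Should nothing change, look at Nr5a1 induction and your IWR1 dose. Should the treated wells show more double-positive cells, more Amh and less Foxl2, take that condition into the secretion work.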